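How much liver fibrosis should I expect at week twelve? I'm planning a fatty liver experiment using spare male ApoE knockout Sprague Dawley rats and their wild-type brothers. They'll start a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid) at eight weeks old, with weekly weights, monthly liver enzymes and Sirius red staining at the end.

Best answer: You're aiming a challenge at one organ in animals whose transport defect affects the whole body. Whatever they cannot clear keeps circulating, and may cause a crisis elsewhere before the intended injury develops. Here lipid meant to scar the liver will also build up in the knockouts' blood, so you could reach week twelve with only the wild-type brothers left.

That diet can kill every ApoE knockout rat in under two weeks, even though wild types cope for months. The lungs appear to fill with fluid, probably as a result of lipid overload. Animals are often simply found dead, so your weights and enzymes are not dependable alarms. Other labs' results vary, so treat this as a possibility to check in your colony.

Keep the knockouts on chow, or pilot a gentler diet in a few for at least four weeks before enrolling the rest. Look at breathing and activity twice daily from day one, and run lipids at baseline, about day five and weekly. Pull the diet if they keep climbing fast, and euthanize any rat in respiratory distress.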